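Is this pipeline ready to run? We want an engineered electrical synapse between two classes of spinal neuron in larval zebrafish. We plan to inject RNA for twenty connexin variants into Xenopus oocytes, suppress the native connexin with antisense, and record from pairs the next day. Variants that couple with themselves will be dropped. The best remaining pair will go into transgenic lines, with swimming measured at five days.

Best answer: Look at where your irreversible decision falls. You eliminate candidates in one cellular setting for a fault that matters only in a different one. Whether two proteins form a working contact can depend on the cell that makes them, so the fault may not travel with them.

For you, frog oocytes are speaking for fish neurons. An engineered connexin can give clear self-coupling currents in oocytes and none detectable in mammalian cells, which is why mammalian projects should let mammalian cells decide on redesign. That rests on one variant and has no known cause, so for zebrafish it is only a suspicion. If it applies, you would throw away selective variants believing them leaky.

Change "dropped" to "retested", and choose a deciding assay that resembles your host. HEK cells wouldn't automatically speak for fish either. Express each promising variant, including the oocyte positives, in zebrafish cells with little native coupling, and confirm that it reaches the membrane. Start with about ten dual recordings each for the two self-pairings, the intended pairing and untransfected controls. A usable design should exceed background only in the intended pairing. In larvae, follow up with each variant on both sides of the connection, and reserve redesign for those that self-couple in fish.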